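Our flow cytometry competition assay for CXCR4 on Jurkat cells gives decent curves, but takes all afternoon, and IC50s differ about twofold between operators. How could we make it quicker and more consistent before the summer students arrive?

I'd move to a no-wash, 96-well format with premade compound plates. Washing and hand dilution are the likeliest sources of both the lost time and the operator differences.

Prepare single-use dilution plates and tracer aliquots in batches. Add about 50,000 cells per well in HEPES-buffered HBSS with 0.5% BSA, then tracer near its Kd, for 100 µL total. Incubate for about an hour at a fixed temperature, checking once that longer doesn't shift the IC50. If your probe is CXCL12, work at 4 °C to limit internalisation and allow longer if needed. Collect 3,000 live singlets per well by plate sampler, using saved gates and median fluorescence.

If background is too high without washing, keep one cold, timed wash for the whole plate. Either way, put controls at both ends to reveal drift during acquisition.

Split the Jurkats on a fixed schedule and harvest below a million per mL, since CXCR4 levels vary with culture condition. Include an AMD3100 curve on every plate and use one fitting template.

Before the students arrive, have two operators each run a shared dilution series and their own, on the same cells. If only the shared series agrees, dilution is the problem. Otherwise, watch timing and handling. Matching the AMD3100 reference then makes a good first exercise for each student.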